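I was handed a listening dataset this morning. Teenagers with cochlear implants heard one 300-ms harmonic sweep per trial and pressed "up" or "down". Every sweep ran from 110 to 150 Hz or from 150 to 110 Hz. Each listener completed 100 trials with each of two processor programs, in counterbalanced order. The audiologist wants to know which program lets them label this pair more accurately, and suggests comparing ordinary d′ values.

My first thought is whether pitch height could be steering the answers. That happens when base F0 is roved, or when steeper sweeps reach higher than shallow ones. Listeners call the higher sounds "up", so bias changes from stimulus to stimulus and one bias parameter cannot describe it. I would then want odd-one-out trials with a shared range.

But these sweeps all occupy 110–150 Hz, at one rate. There are no higher or lower ranges to pull answers around. If a program makes everything sound high and encourages "up", that is a constant preference within that condition, which ordinary signal detection analysis handles.

So I will do as suggested. For each listener and program, H is the proportion of rises called "up" and F is the proportion of falls called "up". I will compute d′ = z(H) − z(F), using the inverse normal, after adding 0.5 to each response count to avoid infinities. Then I will report the mean paired difference with its confidence interval. The conclusion will concern labeling this particular pair, which is what she asked about.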